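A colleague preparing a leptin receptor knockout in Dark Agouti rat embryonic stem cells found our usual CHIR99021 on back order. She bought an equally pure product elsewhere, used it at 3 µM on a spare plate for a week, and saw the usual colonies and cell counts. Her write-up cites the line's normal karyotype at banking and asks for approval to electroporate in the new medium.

Healthy counts arise whenever cells keep dividing, which aneuploid stem cells can do. Another supplier's CHIR99021 can leave twice as many cells aneuploid, or more, within a week, despite matching purity. Approval should therefore wait, with her working stock frozen. She should obtain some original compound, divide a karyotyped vial between the two products for at least three passages, and examine roughly 55 G-banded spreads per culture. I would approve once the new culture is euploid enough to inject and the 95% interval for the difference rules out a drop we could not accept.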